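When a response disappears, how do you know what you took away? Pharmacologists mutate the kinase BRAF to ask whether a drug's effect needs two kinase molecules to pair. But the mutation also loosens the binding of some drugs, probably because the pairing surface and drug pocket are coupled. Pairing then gets undeserved credit. Any tool with two effects can mislead this way.

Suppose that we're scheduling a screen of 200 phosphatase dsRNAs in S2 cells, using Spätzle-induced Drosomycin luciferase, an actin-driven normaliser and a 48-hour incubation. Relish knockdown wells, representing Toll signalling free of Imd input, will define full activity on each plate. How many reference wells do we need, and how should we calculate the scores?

Before counting wells, notice that the reference is a supposedly selective lesion, which may also damage what it should preserve. Relish knockdown corresponds to the BRAF mutation, and Toll output to drug binding. If that output collapses, Imd's contribution looks enormous, our denominator shrinks, and inert dsRNAs look like enhancers. Replication cannot repair that.

This reporter can in fact need Relish together with Dorsal to answer Spätzle, despite needing none of the upstream Imd proteins tested. Results elsewhere conflict, so schedule a calibration plate comparing Relish, MyD88 and Kenny knockdowns, and choose replicate numbers from its scatter. Use MyD88 as the blocking control and Kenny for specificity. With R as reporter divided by normaliser, score each well as 100 × R(knockdown) / R(induced GFP dsRNA).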